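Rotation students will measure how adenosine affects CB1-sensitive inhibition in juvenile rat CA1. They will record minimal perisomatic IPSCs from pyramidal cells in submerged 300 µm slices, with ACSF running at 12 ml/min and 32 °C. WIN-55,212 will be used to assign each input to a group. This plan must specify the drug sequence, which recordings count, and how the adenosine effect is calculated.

Under these conditions, 2 minutes of 1 µM WIN lowers sensitive IPSCs by about 40%, with recovery after roughly 5 minutes of plain washing. Classification will therefore come first, since leaving WIN until last would mean testing unidentified inputs. Students will record 5 baseline minutes, deliver that pulse, and compare the averaged dip, including failures, with baseline windows of matching duration. Washout will contain no CB1 antagonist. Recordings that never return stably to baseline will be excluded. The remainder will receive adenosine, and its effect will be calculated relative to the recovered amplitude.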